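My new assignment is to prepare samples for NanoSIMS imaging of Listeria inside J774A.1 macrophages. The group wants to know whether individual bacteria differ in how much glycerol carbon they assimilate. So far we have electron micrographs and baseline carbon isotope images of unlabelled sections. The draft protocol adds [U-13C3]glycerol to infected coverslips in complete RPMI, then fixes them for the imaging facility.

An enriched bacterium appears in these images only after labelled carbon has entered the macrophage, reached the bacterium and become biomass. Our complete RPMI could break that chain. It contains 11 mM glucose, and less than a quarter of that can wipe out glycerol labelling of host and bacterial amino acids. I could end up scoring capable bacteria as non-users inside perfectly healthy cells.

I will therefore seed the coverslips in normal medium, rinse at infection, and change to glucose-free RPMI with 20 mM tracer and 2 mM glutamine. Glucose stays out until fixation at about six hours. That brief window is how I will protect the macrophages.

The evidence is slim and concerns protein measurements, so I will also label glucose-fed coverslips, using spare wells to compare viability and bacterial counts.

For each bacterium and its surrounding cytoplasm, I will calculate 13C/(12C + 13C) and subtract the unlabelled baseline. If both sit at background, I will mark that cell uninformative. Any variation I report will apply to glucose-deprived cells.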